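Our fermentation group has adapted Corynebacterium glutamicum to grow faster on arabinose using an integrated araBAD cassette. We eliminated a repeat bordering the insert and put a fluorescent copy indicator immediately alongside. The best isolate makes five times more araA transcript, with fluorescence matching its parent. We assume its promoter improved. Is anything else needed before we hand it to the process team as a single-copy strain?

Yes, count araA directly. Eliminating the repeat stops only the easiest duplications. Others can still beat promoter mutations and omit your indicator, which offers no growth advantage. Fluorescence therefore supports amplification when it rises but cannot certify single copy.

Extract DNA from arabinose-grown cells, because unselected arrays collapse. Using qPCR assays near 100% efficiency, find ΔCt, the araA Ct minus that of a distant single-copy locus. Copy number equals 2^(parent ΔCt − isolate ΔCt). Compare against parental replicates and sequence the promoter. How often this happens in your species is uncertain, so test every candidate.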